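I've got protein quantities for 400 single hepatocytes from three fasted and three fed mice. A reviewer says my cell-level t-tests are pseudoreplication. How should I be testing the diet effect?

The reviewer is right. Diet was assigned to mice, so your sample size is three per group. I would aggregate the cells to one value per protein per mouse and test these pseudobulk profiles with limma, which stabilizes variance estimates by sharing information across proteins.

- Remove poor cells using the same criteria throughout, then log2 transform and normalize. Fasting shrinks hepatocytes, so be clear that median normalization measures relative composition rather than amount per cell.
- Average each protein's log intensities within each mouse. A reasonable starting filter is detection in at least ten cells in every mouse. Avoid imputing first, and examine detection rates per mouse separately so that you catch proteins present under only one diet.
- Fit diet to the six-column matrix, using eBayes with trend=TRUE and robust=TRUE. Report fold changes, confidence intervals and Benjamini-Hochberg adjusted p-values.
- Include preparation day if mice were processed in fed and fasted pairs. If diet coincides completely with batch, no test can separate them, and you should say so.

A mixed model is a good alternative when you need cell-level covariates, for example intensity ~ diet + zonation + (1 | mouse). Use Kenward-Roger or Satterthwaite degrees of freedom, which should be around four for diet. Values in the hundreds usually mean the mouse variance has collapsed to zero, so trust the pseudobulk result there.

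Check zonation either way, since unequal sampling of periportal and pericentral cells can mimic a diet effect. You can also aggregate within zones, assigning them with several markers and avoiding strongly fasting-responsive ones such as PCK1.

Expect fewer significant proteins. If little survives, run a pathway test such as camera on the same matrix and emphasize effect sizes. Further power will come mainly from more mice. In the revision, plot the six mouse means over the faded cell values and state that the animal is now the unit of inference.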